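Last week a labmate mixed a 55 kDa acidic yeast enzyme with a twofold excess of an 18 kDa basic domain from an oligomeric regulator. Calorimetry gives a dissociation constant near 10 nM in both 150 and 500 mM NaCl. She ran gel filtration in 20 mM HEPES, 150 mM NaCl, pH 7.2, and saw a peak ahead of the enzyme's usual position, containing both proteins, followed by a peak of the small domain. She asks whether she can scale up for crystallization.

She can scale up in the same buffer. Oppositely charged partners sometimes need nearly salt-free chromatography, around 5 mM NaCl, when their binding depends on a weak electrostatic contact that salt screens and the column pulls apart. Her pair binds just as tightly at 500 mM as at 150 mM, so that cause is absent. The earlier peak containing both proteins has its usual meaning, and the later peak is the excess she added. Removing salt would only encourage adsorption and nonspecific association.

The ordinary preparation is appropriate.

1. She should equilibrate the preparative column with about two column volumes of 20 mM HEPES, 150 mM NaCl, pH 7.2. This salt helps keep the free basic domain off the resin.

2. She should keep the small domain in about twofold molar excess and incubate on ice as before. Saturating the enzyme helps because spare domain separates from the complex much more easily than spare enzyme does.

3. She should check for cloudiness, spin the sample for ten minutes in a cold microcentrifuge and load the supernatant. Keeping the load below about 2% of the column volume preserves resolution.

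4. She should compare the trace with runs of each protein alone on that column, confirming that the complex elutes after the void volume, where large aggregates appear.

5. She should examine fractions across the peak by SDS-PAGE and pool those with a steady ratio of the two bands, leaving out any shoulders. If she needs the stoichiometry, multi-angle light scattering will give a more dependable mass than elution position, which also reflects shape.

6. She should concentrate the pool gradually, watch for precipitation and reinject a small portion to check that it still runs as one peak.

If that peak remains symmetrical and contains both proteins, the material is ready for crystallization screens.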